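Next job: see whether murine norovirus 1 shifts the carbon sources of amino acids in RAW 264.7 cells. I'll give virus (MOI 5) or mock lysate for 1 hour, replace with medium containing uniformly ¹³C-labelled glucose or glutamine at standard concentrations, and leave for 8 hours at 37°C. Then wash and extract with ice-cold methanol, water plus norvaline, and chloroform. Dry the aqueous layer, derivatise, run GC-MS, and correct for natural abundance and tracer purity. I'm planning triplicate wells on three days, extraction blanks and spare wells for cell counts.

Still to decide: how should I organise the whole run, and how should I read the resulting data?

Could the label itself hinder infection? Carbon-13 changes individual reaction rates by a few percent at most, nutrient concentrations are normal, and mock cells get the same tracers. It should not meaningfully alter replication or the comparison.

Two tracers, each with virus or mock, in triplicate make 12 wells daily and 36 overall, plus counting wells and blanks. Each medium should contain both nutrients, with only one labelled. Wells from one day share a culture, so there are three independent replicates.

Corrected isotopologue fractions report carbon source. Glucose should give M+3 alanine and M+2 glutamate, while glutamine should give M+5 glutamate and M+4 aspartate. Essential amino acids should stay unlabelled. These fractions describe contributions by 8 hours, rather than absolute fluxes.

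So I'll run all four conditions each day, quench quickly at matched times, randomise injections and normalise pool sizes to norvaline and cell count. I'll average the triplicates and compare fractional enrichment between virus and mock, paired by day. A consistent difference means that infection shifts that amino acid's carbon sources.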